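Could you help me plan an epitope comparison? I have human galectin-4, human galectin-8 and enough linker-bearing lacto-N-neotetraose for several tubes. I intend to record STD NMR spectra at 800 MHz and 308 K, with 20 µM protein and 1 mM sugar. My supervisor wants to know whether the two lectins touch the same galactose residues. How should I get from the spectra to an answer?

Most people would scale each strongest STD to 100% and compare. But galectin-4 broadens this ligand's internal galactose until it gives no STD, even at your 50-fold excess, so a blank need not mean no contact.

First overlay proton spectra of the sugar with and without each lectin, under matched conditions and without the relaxation filter. Where particular signals broaden markedly, distrust that lectin's whole map. A workable substitute marks broadened protons as probably involved and separately marks clear STD. Compare your lectins on that qualitative footing.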